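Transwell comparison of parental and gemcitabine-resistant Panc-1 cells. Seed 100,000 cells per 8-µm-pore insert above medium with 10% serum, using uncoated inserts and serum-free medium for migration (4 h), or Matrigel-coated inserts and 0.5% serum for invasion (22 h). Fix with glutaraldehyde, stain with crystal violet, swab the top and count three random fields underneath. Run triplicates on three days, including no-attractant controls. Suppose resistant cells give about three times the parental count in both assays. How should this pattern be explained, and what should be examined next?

Faster division could raise the count underneath, but four hours is far too short. Even if resistant cells doubled daily and parental cells never divided, the gain would be only about 12%. The same extreme gives less than twofold over 22 hours, and the real difference would be much smaller. Proliferation therefore cannot explain the threefold result.

Because adding Matrigel leaves the ratio unchanged, there is no need to invoke extra matrix degradation. The resistant cells migrate more effectively, and that is enough to explain their greater invasion. Next, examine adhesion and motility, using time-lapse tracking for speed and persistence, attachment and spreading assays, and integrin–FAK signalling.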